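Anyone running antibody assays would expect antigen-coated beads to keep in the refrigerator. Over weeks, however, the signals from some antigens can climb while others sink, probably because the proteins on the beads are unstable even there.

You might have more faith in poison. But sediment samples dosed with mercuric chloride can go on converting labelled sugar into carbon dioxide, and nobody is sure why the dose fails. Either way, the reading includes whatever happened while the sample waited.

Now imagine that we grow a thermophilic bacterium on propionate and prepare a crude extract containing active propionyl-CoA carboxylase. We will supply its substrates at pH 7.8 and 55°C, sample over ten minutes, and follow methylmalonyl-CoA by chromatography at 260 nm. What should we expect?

Notice that each product molecule stays in an active mixture until we sample. The longer anything fragile stays there, the more of it becomes something else. Our thioester, like the antigen, may not last, and its free acid, like the carbon dioxide, builds up. The beads can drift either way, but here we know the direction. If the thioester is short-lived in our extract, expect a small peak or none, and an underestimated enzyme.

Hot extract can hydrolyse methylmalonyl-CoA faster than it accumulates, before the pathway's next enzyme touches it. Freezing, which helps the beads, can't undo that. So look first for the released acid. Feed the reaction 40 mM [¹³C]bicarbonate, stop portions at 0, 5 and 10 minutes, dry and silylate them, and use GC-MS to seek rising [¹³C]methylmalonate that needs both ATP and propionyl-CoA.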